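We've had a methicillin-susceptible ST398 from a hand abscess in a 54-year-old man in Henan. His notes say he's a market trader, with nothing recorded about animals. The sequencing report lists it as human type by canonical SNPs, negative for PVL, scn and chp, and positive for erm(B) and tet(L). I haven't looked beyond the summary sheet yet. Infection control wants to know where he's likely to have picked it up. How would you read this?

I would lean towards a livestock source, possibly pigs or raw meat at the market, despite the "human type" label. China has a regional animal-adapted CC398 clade, mostly methicillin susceptible, that types as human because the canonical SNPs recognise only the classic livestock clade of Europe and North America. Your isolate fits it well, though the summary alone cannot establish that.

Human-adapted ST398 MSSA usually carries scn and chp, often has erm(T), and is generally tetracycline susceptible. Yours lacks both immune evasion genes and has tet(L) and erm(B), which are typical of the regional clade. The alternative is a human strain that has lost the phage and gained resistance genes. The PVL result does little to separate these.

I would take these steps in order:

1. Ask him what he sells and handles, whether he cut his hand, and whether he or his household has contact with livestock, slaughtering or raw meat. Nothing recorded may just mean that nobody asked. Check recent admissions, procedures and the timing of onset too.
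2. Open the full report and check coverage and contamination. Confirm that scn and chp are absent from the reads, and see whether hlb is intact, as expected without the phage. Look for fexA, lnu(B) and lsa(E), which would add support for a farm origin. The regional clade also often carries aac(6')-aph(2'') alongside tet(L) and erm(B), although that gene alone is common in hospital strains too.
3. Have the genome placed in a recombination-masked core SNP tree with Chinese pig, pork and human ST398, including MSSA, plus international references. Nesting in the regional animal clade would show livestock ancestry, without proving that he had animal exposure, whereas close scn-positive human relatives would favour community spread. If local genomes are too sparse, leave the source unresolved.

For now, you could tell infection control: "Probably community acquired, with features suggesting a Chinese livestock-associated lineage that types as human in the SNP assay. Exposure history and further analysis are pending." That assumes no recent healthcare exposure. Standard precautions and a covered wound are normally enough, with contact precautions if drainage cannot be contained, and I would not screen contacts unless linked cases appear.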